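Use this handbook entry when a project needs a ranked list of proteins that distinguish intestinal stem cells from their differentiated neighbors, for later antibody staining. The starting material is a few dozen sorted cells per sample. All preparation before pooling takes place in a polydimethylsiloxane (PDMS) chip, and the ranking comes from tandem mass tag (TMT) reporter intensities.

A reliable ranking requires recovering every sample. The main precaution is to quench with Tris, because the conventional hydroxylamine and formic acid sequence can discolor PDMS and form bubbles. A sample displaced by gas could be misread as containing less protein.

1. Treat the channels with 0.01% dodecyl maltoside for an hour, rinse and dry. Avoid albumin, which competes for tag and can cost most of your identifications.
2. Digest without protease inhibitors, since they increase missed cleavages.
3. Label for an hour with TMT freshly prepared in 10% acetonitrile and 100 mM triethylammonium bicarbonate (TEAB). Neat acetonitrile escapes through the polymer.
4. Bring each reaction to 50 mM Tris using a 200 mM stock at pH 8. The addition equals current volume × target / (stock − target), so 150 nL needs 50 nL. Tris captures excess tag and avoids the bubbling without removal of TEAB.
5. Shake for a whole hour. A 15-minute quench can end before the liquids have mixed.
6. Add an equal volume of 10% formic acid to give 5%, making 400 nL in this example. Hold at 40 °C for 55 minutes to break down any acid-cleavable surfactant. Samples without it may need less time.
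7. Pool and desalt on C18 to remove salts before mass spectrometry.
8. Search with TMT as a variable modification before ranking proteins. Count fully labeled matches separately, because counting any tag overstates success.

Validate the procedure before committing sorted cells, since peptide losses from the incompatibility have not been measured and these Tris conditions may not be optimal. Photograph a blank at each stage, and if it bubbles or darkens, omit quencher and TEAB separately to locate the cause. Also challenge a quenched reaction with unlabeled peptide, and lengthen or strengthen the quench if that peptide becomes tagged.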